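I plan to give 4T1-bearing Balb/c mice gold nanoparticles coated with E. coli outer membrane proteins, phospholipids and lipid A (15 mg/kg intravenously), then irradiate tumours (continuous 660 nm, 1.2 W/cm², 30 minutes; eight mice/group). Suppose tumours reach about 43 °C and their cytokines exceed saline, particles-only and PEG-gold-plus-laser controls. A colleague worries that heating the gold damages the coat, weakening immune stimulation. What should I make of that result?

The natural reading is that the bacterial coat and laser treatment together provoke more tumour cytokine production than either does alone. For heat damage to undermine that, the coat would have to get hot enough to lose its activity, and the loss would have to explain the difference you see.

Could the gold surface be much hotter than the tumour? That can happen with intense pulsed lasers, but under continuous light at 1.2 W/cm², heat leaves a nanoparticle so quickly that its surface sits, as a rough estimate, far less than a degree above its surroundings. The coat therefore experiences about 43 °C. Lipid A, probably its main stimulant through TLR4, withstands boiling, and the barrel proteins of the outer membrane generally unfold well above 43 °C. The phospholipids may become more fluid, but innate recognition does not require a perfectly ordered coat.

The proposed effect also runs the wrong way. Damage would lower cytokines in the irradiated, coated-particle group, yet that group exceeds the one given the same particles without heating. Any small loss could only have made you underestimate the response.

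The straightforward reading holds. The particles-only comparison shows that irradiation adds to the response, and the PEG-gold comparison, at similar tumour temperatures, shows that the coat contributes beyond heating. You can report that the coated particles remain immunostimulatory under mild photothermal treatment and that the combination gives the highest tumour cytokine levels of the conditions tested.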